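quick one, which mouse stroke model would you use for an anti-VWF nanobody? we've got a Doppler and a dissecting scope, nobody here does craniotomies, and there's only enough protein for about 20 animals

I'd use transient filament MCAO for 60 minutes. It needs no craniotomy, suits your equipment, and is known to be VWF dependent, since both VWF deficiency and GPIbα blockade reduce infarcts.

Use 23–26 g C57BL/6 mice, silicone tips of about 0.21–0.22 mm, and a Doppler drop of at least 75–80%. Give the nanobody IV at reperfusion, randomising only after a confirmed occlusion so failed surgeries cost no protein. Score infarcts by TTC and bleeding at 24 hours, blinded. Stick to one dose level, with about 15 treated and 15 controls, enough to detect roughly a 30% reduction if your SD is under 30% of the mean.

Get the surgery consistent on untreated mice first. If they reperfuse almost fully, a flow benefit could be hidden. If that readout matters, encourage thrombosis by dipping heat-blunted 6-0 nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-drying, to about 5 µg each. This isn't well established, so confirm a lasting flow deficit before spending protein.

Confirm that the nanobody blocks mouse VWF, as many human-directed ones don't. Use the remaining protein to check duration, because nanobodies without half-life extension can clear quickly.

If your question is specifically thrombolysis, a clot model such as ferric chloride on the distal MCA is better, but I'd take that to a collaborator who does craniotomies. Photothrombosis through intact skull is easier, but its lesions often resist antithrombotics, risking a false negative.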